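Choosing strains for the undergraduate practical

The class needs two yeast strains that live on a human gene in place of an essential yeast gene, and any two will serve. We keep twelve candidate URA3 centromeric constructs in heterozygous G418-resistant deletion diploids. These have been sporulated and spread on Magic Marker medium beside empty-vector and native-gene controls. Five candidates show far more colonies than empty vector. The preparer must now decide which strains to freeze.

1. Pick colonies from the clearest positives and confirm that they depend on the plasmid. They should grow on G418 and without uracil but fail on 5-FOA. Together with a clear excess over empty vector, this is sufficient to accept a replacement.
2. Restreak and freeze the two confirmed strains that grow best, since students need dependable cultures.
3. Set the other candidates aside without dissecting tetrads. Dissection is needed when a plating negative will be reported as unable to complement, because plating can miss real rescue, including partial rescue. The class needs any two working strains, so an overlooked candidate costs nothing.
4. Record the seven without a clear excess as "not detected by plating; untested by dissection." This keeps later users from treating them as established failures.
5. Recheck the markers and 5-FOA sensitivity when you thaw the stocks. Labs have had mixed results with this plating, and its false-positive rate is not well known, so verify that the chosen strains behave as expected on our media.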